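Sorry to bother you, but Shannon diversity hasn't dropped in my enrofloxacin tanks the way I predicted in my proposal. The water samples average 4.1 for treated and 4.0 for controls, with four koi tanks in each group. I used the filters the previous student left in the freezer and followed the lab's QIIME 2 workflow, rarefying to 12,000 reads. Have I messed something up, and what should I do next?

Nothing you describe suggests a mistake. Those values are plausible for tank water, and a gap of 0.1 with four tanks per group is probably ordinary variation. Shannon often stays flat under antibiotics because tolerant bacteria replace sensitive ones, so the community can change considerably while its diversity doesn't.

Do two quick checks. Confirm that the rarefaction curves level off by 12,000 reads and that no tanks were dropped. Then, if those filters hold the previous student's samples, match their labels and dates to the dosing log. At low doses, a shift in water can take about two weeks to show and fade within a week of clean water, even while fish skin stays altered. Enrofloxacin can linger, so your timing may differ, but look first at any filters from the last dosing day against same-day controls. Frozen storage is usually fine.

Next, look at composition. Your core-metrics output should already include Bray-Curtis and UniFrac distances, so view the ordinations and taxa bar plots, then run PERMANOVA separately for each date, with one sample per tank. If DNA remains, total 16S qPCR per volume filtered will show whether bacterial numbers fell, and qnrS is a reasonable first resistance marker.

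If those are flat too, check how much drug reached the water before concluding that the community was insensitive. Either way, report the Shannon difference with its confidence interval and a plot of all eight tanks, and take that to your supervisor. A prediction that wasn't borne out is still a perfectly good thesis result.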